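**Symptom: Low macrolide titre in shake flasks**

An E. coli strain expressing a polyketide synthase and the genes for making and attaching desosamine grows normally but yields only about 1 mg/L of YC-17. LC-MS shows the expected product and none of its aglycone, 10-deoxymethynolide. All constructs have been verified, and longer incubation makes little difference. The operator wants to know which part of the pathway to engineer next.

A quick diagnosis would blame the synthase alone and could forfeit a tenfold improvement. Installing the sugar pathway can suppress total polyketide production, so an absent aglycone peak does not establish that sugar supply is adequate.

**Check:** Grow the producer beside an otherwise identical strain lacking the sugar genes. Calibrate both compounds separately and confirm their extraction recovery. In molar units, calculate R = (YC-17 + residual aglycone)/(aglycone in the control).

**Remedy:** If R is far below one, knock out whichever of rmlC, wecDE and vioAB the host carries, because they consume TDP-4-keto-6-deoxy-D-glucose. Leave rmlA and rmlB to supply it. Include extra tenfold and hundredfold sample dilutions so that improved titres stay on scale. Afterwards, test additional sugar operon copies in the knockout, and then tune the synthase. Judge each change by absolute YC-17 titre against its parent, using three biological replicates, and update R.

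**Limits:** The mechanism is unresolved, and gains may differ between hosts. Expect less if R approaches one or the competing pathways are already missing.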